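Sonication is supposed to break a biofilm into separate bacteria for counting. After caffeine treatment, Streptococcus mutans biofilms resist it, probably because the cells grip their matrix more tightly. Each surviving clump is expected to form just one colony, making the treatment look deadlier than it is.

Counting the variables encoded by neurons can go wrong without any physical sticking. Responses are grouped by similarity, but groups for correlated variables probably fuse, and too few are reported. In both jobs, a procedure trusted to deliver individuals can deliver composites.

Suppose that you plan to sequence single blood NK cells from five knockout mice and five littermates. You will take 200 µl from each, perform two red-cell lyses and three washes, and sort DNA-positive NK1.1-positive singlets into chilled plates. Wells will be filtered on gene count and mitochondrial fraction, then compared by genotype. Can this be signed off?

Lysis and gating are trusted here as sonication is, and the possible composite is a droplet holding an NK cell and a red cell. It has one nucleus and enough genes to pass, but globin takes a share of its reads. A genotype with more carryover could appear to express other genes less.

Expect haemoglobin transcripts in a large minority of passing wells, roughly 40%, with a few very high. Co-sorting is the likely explanation. Because globin marks the affected wells, add these steps before approval:

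1. For every well, average log(normalised counts per million + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt.
2. Cut the score histogram into tiers at its valleys. Without valleys, use the score itself.
3. Retain clear NK cells with adequate non-globin depth.
4. Tabulate tiers by animal, plate and genotype.
5. Include tier as a covariate, and check that genotype effects persist in globin-free wells.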